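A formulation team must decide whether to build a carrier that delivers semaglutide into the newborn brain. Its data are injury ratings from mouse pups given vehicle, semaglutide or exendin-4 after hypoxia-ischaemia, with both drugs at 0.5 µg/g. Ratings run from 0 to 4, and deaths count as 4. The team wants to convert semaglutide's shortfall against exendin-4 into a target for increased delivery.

Let p be the fraction dying and S the survivors' mean rating. The group mean is M = 4p + (1 − p)S. As a rough model, write S = V − B + H, where V is untreated injury, B is protection and H is damage from low glucose.

A disappointing M can thus arise from small B, or from large H or p. Only the first could justify a carrier. Yet semaglutide at this dose can cause rapid, prolonged hypoglycaemia and deaths where exendin-4 does not.

Each term therefore needs its own observation. Report p and S separately. To detect a source of H, measure glucose in injured pups before dosing and 0.5, 2 and 24 hours later. To reduce H, give oral glucose, beginning at 2 mg/g, and verify correction. Test 0, 0.25 and 0.5 µg/g with and without supplementation. With H near zero and deaths comparable, the advantage over supplemented vehicle approximates B, provided temperatures match.

Hypoglycaemia's causal role remains unproven, and this design tests it. Before blaming delivery, also check brain cAMP at 30 minutes, an indirect sign of engagement.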